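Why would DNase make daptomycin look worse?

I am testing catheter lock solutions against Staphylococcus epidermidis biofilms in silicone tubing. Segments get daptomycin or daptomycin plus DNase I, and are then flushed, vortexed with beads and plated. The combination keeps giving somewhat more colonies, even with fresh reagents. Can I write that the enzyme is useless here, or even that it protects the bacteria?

Best answer: Neither claim follows yet. A plate counts particles, so CFU = N/k, where N is the number of living cells and k is their average number per colony-forming particle. Bead vortexing can leave staphylococci stuck together. If DNase separates them, k falls, and fewer survivors can produce more colonies. The enzyme-only control and step 5 below do most to sort this out.

1. Set up tubing with vehicle (V), DNase (E), daptomycin (A) and both (C). If you ever add another species, count it separately.

2. Work out E − V from mean log10 counts. A positive value points toward dispersal, though growth could also contribute. Zero is inconclusive because freed cells may be flushed away, so count the lock fluid and flushes too.

3. Calculate (C − A) − (E − V) and its confidence interval. A value below zero favors enhanced killing only if dispersal boosts counts about equally with and without daptomycin.

4. Image the surface, middle and base of the biofilm, since the effect varies with depth. Compare cluster areas and single-cell numbers. Staining extracellular DNA with TOTO-1 and cells with SYTO 60 lets you check that the enzyme worked.

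5. Inspect the actual suspensions going onto the agar. If clumping differs, wash away the drug, divide samples from all four arms, and briefly digest or gently sonicate one half. Find conditions where counts stop rising and a dispersed control culture is unharmed, then verify that particle sizes agree across arms.

Steps 3 and 5 rest on reasoning and need validating in your tubing. Equal counts at matched dispersion would mean no detectable extra killing, while lower total counts despite dispersal would probably understate the benefit. Until then, report the recoverable CFU and say that disaggregation could have masked killing, without asserting that it did.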